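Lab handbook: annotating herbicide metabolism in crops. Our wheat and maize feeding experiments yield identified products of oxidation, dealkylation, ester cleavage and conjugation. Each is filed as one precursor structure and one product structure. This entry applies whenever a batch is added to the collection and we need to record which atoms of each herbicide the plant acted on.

1. Set aside multistep records, simultaneous transformations and chiral inversions, which these rules do not cover. Standardise charges and tautomers so drawing differences do not resemble reactions.

2. Align by maximum common substructure (MCS). This choice matters because our records omit co-reactants. RXNMapper probably maps existing atoms into added groups, inventing bond changes, and can cost nearly twenty percentage points of exact agreement. LocalMapper is comparable to MCS.

3. Compare heavy-atom counts and test whether one structure contains the other. This selects the rule needed to locate where the reaction starts.

4. For larger products containing the precursor, label atoms gaining a neighbour. Detect glutathione first, since bond orders may change, and label the atom receiving sulfur. For carnitine conjugates, label the carboxyl carbon.

5. For smaller products contained in the precursor, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon, or phosphorus or sulfur in inorganic esters.

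6. Treat everything else as complex. Label the halogen-bearing carbon in oxidative dehalogenation. If skeletons match completely, label hydrogen or charge changes. Otherwise, loosen the MCS and label changed environments. Mark both carbons for epoxide hydrolysis and the carbonyl carbon for lactone hydrolysis.

7. Add symmetry-equivalent atoms, which are indistinguishable, and log the rule used so errors can be traced.

8. Hand-check n = 1.96²p(1−p)/e² random records, about 140 for expected accuracy p = 0.9 and margin e = 0.05. The mapper ranking rests on limited evidence and needs checking on herbicides. Report exact, partial and neighbour-only matches separately, because counting any overlap rewards spurious labels. Inspect partial matches for borrowed atoms.

9. Spend further review time on complex cases, which fail most often, and add rules for recurring errors.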